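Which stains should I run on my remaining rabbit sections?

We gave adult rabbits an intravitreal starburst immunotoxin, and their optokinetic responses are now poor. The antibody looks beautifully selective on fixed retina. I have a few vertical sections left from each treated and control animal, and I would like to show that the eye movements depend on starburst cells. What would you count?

Best answer: Most people would start with ChAT and a ganglion cell marker. That misses horizontal cells, which such a toxin can hit as hard as its target, since uptake in living tissue needn't follow staining. Whether yours does so in rabbits needs checking. Add calbindin, verify its pattern in controls, and inspect every layer at matched eccentricity. Score horizontal cells separately, beside the outer plexiform layer, then compute 1 − (treated density / control density) for each class. Substantial loss in another class leaves the starburst role in your deficit unresolved.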